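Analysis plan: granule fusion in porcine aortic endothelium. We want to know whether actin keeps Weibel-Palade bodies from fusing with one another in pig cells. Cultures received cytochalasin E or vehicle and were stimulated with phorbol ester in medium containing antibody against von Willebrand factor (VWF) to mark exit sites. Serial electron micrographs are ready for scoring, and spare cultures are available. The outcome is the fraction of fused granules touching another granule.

The usual drug-versus-vehicle comparison fails because antibody traps VWF and can interact with actin disruption. Cytochalasin alone can leave granules open for minutes without increasing cumulative fusion. Adding antibody can raise it severalfold, probably because retained cargo stalls clathrin-mediated membrane retrieval.

We will therefore cross drug and vehicle with and without antibody during stimulation, labelling external VWF after fixation without permeabilisation. The antibody-free difference will estimate the drug's own effect. Subtracting it from the difference with antibody will give the interaction. Evidence is limited, so these arms also check whether pig cells behave this way.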